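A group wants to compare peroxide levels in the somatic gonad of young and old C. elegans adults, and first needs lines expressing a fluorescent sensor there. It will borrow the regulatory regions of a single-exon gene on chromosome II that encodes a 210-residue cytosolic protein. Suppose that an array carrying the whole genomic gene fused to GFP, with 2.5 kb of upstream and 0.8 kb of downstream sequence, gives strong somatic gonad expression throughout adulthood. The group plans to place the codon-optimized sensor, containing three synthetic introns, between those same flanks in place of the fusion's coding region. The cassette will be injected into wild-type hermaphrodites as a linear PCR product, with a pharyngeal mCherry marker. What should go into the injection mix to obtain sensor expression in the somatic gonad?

Does the new cassette keep whatever drove expression in the somatic gonad? It retains both flanks that worked in the fusion, including the promoter and the presumed 3′ untranslated region. Replacing a genomic coding region can remove an intronic enhancer, but this gene has a single exon. An enhancer within the coding sequence remains possible, though nothing here points to one.

Could the original fusion have been made elsewhere and carried to the gonad? That would concern me with a secreted protein, but this one is cytosolic, so its fluorescence should mark the cells that made it.

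Will the sensor message be processed and translated? Synthetic introns and codon optimization generally help expression in worms, and the retained downstream sequence already supported a working transcript.

Do I need complex genomic carrier to prevent silencing? Repetitive arrays are strongly silenced in the germline, but the sheath, spermatheca and other somatic gonad cells are not germ cells. The original array also expressed there throughout adulthood, which covers the ages of interest.

Does linear DNA or the marker create a difficulty? Injected PCR products readily join into extrachromosomal arrays with coinjected DNA and express well in somatic tissues. Wild-type hosts need no rescue construct, and pharyngeal mCherry is spatially separate from the tissue being measured.

I would therefore use an ordinary mix in injection buffer, with the purified sensor cassette at about 20 ng/µL, the pharyngeal mCherry marker at about 2.5 ng/µL, and inert carrier such as DNA ladder to bring the total to about 100 ng/µL. I am fairly confident that transmitting lines from this mix will express the sensor in the somatic gonad of both young and old adults, with no additional ingredient.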